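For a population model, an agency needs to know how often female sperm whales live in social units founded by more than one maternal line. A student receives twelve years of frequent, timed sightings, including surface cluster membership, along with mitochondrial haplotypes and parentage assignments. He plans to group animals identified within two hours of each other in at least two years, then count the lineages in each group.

**Why might his count mislead?** Links never lapse, so two gradually merging families can look like one unit that always held two lineages.

**What should he examine first?** He should build yearly networks using 2x/(a+b), where x counts days clustered together and a and b count each whale's days identified. Modularity above roughly 0.3 suggests subsets, whose days together and apart he should track annually.

**How should he then count?** Subsets rising steadily to near-constant company remain two units, with their merger dated. Fluctuating subsets remain one. Lacking a validated cutoff, he should count both ways.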